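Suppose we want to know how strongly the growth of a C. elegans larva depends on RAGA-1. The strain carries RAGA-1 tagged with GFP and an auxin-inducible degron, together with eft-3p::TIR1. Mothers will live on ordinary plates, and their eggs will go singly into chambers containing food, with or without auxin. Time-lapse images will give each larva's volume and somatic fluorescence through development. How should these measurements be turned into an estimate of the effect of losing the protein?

Start from what sets the amount of protein in a cell. In a simple model, it is made at rate s and lost through turnover and dilution at rate k per molecule, so its concentration settles at s/k. Auxin adds a degradation rate d, giving s/(k + d). If synthesis stays constant, the fraction remaining is k/(k + d). Because d is zero without TIR1, the driver must be active in the cells that need depleting.

This takes more care when mothers receive the auxin and the loss must show up in their hatchlings. For the ribosomal protein RPS-26, sun-1p::TIR1 achieves that, whereas a gld-1p::TIR1 line leaves hatchlings unchanged, for reasons that remain unsettled. Here, however, the larva that receives auxin is the one being measured. Nothing has to pass between generations, and eft-3p supplies TIR1 across its soma. The standard approach applies.

1. Prepare chambers with 500 µM auxin and control chambers with solvent alone. Keep food and temperature the same.

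2. Load eggs of the same tagged strain into both, so that any effect of the tag is shared.

3. Image each larva at regular intervals, recording hatching and molts so that you can compare matching stages.

4. Measure somatic GFP per pixel and subtract the background, including autofluorescence estimated from untagged worms. The treated mean divided by the control mean estimates the fraction of RAGA-1 remaining, provided the signal is bright enough to measure.

5. Calculate growth. Over an interval of roughly exponential growth, V(t) = V(0) × exp(gt), so g is the slope of ln V against time. Fit it for each larva between molts.

6. Divide the mean treated g by the mean control g, and estimate the uncertainty across independent batches.

Keep eft-3p::TIR1 with 500 µM auxin, and report that growth ratio alongside the measured depletion.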